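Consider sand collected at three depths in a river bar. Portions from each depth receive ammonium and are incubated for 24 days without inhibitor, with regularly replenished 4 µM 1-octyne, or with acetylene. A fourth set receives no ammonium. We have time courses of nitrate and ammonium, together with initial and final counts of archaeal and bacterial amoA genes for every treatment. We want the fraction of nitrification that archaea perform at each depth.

Begin with the sources of nitrate. If the uninhibited rate is T and the archaeal share is a, archaea supply aT and bacteria supply (1 − a)T. Suppose octyne spares archaea and leaves a fraction f of bacterial activity. Before any growth, the octyne-to-control ratio is

R = a + f(1 − a), so a = (R − f)/(1 − f).

The familiar reading, a = R, requires f = 0. Yet R = 0.5 could equally mean that archaea do nothing and half the bacterial activity survives, which is possible in sediment despite replenishment. Thus R is only an upper bound, and a depth trend in f looks like a trend in a.

We need a second observation, and growth supplies it. For each group with cell density B at ammonium concentration C,

r = f × vmax × B × C/(K + C)

dB/dt = Y × r − k × B,

where vmax is the maximum rate per cell, K half-saturation, Y yield and k decay. If f is zero, B cannot rise. Provided bacteria grow only by oxidizing ammonia, their increase in nitrate-producing octyne bottles therefore implies f > 0. The procedure follows from this.

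1. Convert genes to cells, using about three copies per bacterium and one per archaeon, and look for that increase at each depth.
2. Where it occurs, fit all treatments together, separately by depth. Set f to one without inhibitor and zero under acetylene, leaving bacterial f free under octyne.
3. Equate the summed rates with nitrate production, since nitrogen release makes ammonium loss too small. Include release and assimilation as needed, and add nitrification-independent growth if archaea multiply similarly under acetylene.
4. Fit log-transformed nitrate and gene counts by Bayesian methods with literature priors, weighting scarce observations more heavily.
5. Integrate the uninhibited rates, and divide the archaeal integral by the total.
6. Question any share that rests on a poor fit or on parameters unchanged from their priors.

Unless comammox are assayed separately, the bacterial share may include them. The estimate of f is indirect, and the cause of escape is untested, so check it with several octyne doses where possible.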